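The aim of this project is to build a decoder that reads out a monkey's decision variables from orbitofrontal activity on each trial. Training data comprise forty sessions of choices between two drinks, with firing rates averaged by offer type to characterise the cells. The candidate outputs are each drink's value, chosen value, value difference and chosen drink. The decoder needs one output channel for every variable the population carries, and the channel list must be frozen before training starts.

We will fix the channel count by regression, adding variables while each explains at least another 5% of responses. Only then will we choose among subsets of that size, maximising adjusted mutual information between spherical k-means clusters and nearest-variable assignments. The unrestricted maximum would risk omitting real outputs, because correlated values and shifting preferences probably merge clusters, while chance correction penalises extra variables. The shortfall could approach half. Since evidence for that size is limited, we will check recovery of known variables simulated with our correlations, noise and session variability.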